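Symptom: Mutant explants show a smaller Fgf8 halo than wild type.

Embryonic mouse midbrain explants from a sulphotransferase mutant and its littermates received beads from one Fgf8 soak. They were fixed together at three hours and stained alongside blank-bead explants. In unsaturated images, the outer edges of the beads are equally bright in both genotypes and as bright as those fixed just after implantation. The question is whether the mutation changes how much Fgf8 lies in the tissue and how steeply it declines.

The usual analysis masks the beads and compares the surrounding tissue at one endpoint, which can mislead if one kind of tissue runs its beads down. That can happen when heparan sulphate is stripped away, leaving a faint late gradient that mixes a weakened source with altered tissue. Earlier fixations are then needed to find a time when the sources match.

Here, the bead edges match between genotypes and have kept their starting brightness. The sources have held, so go ahead with the ordinary endpoint comparison.

1. Outline and mask each bead, applying the same rule to both genotypes.

2. Record mean tissue intensity in 10 µm rings, from the bead edge out to about 200 µm. Leave out holes and any pixels beyond the explant.

3. Subtract the corresponding blank-bead background from each ring.

4. Divide every profile by one shared value, such as the mean innermost ring of the wild types. Scaling each explant to its own peak would erase the difference in amount that you want to measure.

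5. Calculate the area under each explant's profile as an index of the amount of Fgf8 present.

6. Fit an exponential and a power law, and choose between them from the residuals. The exponential is straight on semilog axes. The power law is log I = a + b log d, where I is intensity, d is distance from the bead edge, and b describes the decay.

7. Compare areas and slopes between genotypes with confidence intervals, using one value of each per explant.

Read any differences as tissue effects. A smaller area means less detectable Fgf8 around the bead, and a more negative slope means a steeper decline. Report the result as the distribution at three hours, since a single profile cannot establish a steady state.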